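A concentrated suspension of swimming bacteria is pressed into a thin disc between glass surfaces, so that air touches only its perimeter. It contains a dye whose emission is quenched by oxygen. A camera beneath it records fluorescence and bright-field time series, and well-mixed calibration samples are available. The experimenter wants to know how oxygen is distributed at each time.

**1. Where might brightness misrepresent oxygen, and why?**

It can mislead in the centre. Once respiration empties that region, cells that need oxygen to swim sink and scatter light on its way to the objective. Since dim means oxygenated, the most depleted region appears supplied. Even density-matched standards miss this, because their cells remain suspended.

**2. How should the series be analysed?**

Trace the dense core in bright-field and confirm under high magnification that swimming has ceased. Redraw it for each frame, because it can grow or vanish. Exclude it from conversion and label it inferred anoxic. For the motile shell alone, subtract background and divide by the air-saturated signal to obtain F. Then use c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ the same ratio for the anoxic standard.

**3. What justifies assigning zero to the core?**

The shell profile should reach about zero at its boundary, motility has been lost, and transport estimates should predict depletion. It remains an inference, which may fail if the walls pass oxygen or the cells stopped for another reason.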